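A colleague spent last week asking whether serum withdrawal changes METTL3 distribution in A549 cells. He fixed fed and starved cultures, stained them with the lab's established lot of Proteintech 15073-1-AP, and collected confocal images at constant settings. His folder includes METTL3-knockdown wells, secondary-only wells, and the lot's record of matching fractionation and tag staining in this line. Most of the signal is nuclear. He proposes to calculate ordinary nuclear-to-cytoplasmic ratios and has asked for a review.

The catalog number is the detail that matters: he stained with 15073-1-AP. Mostly nuclear METTL3 staining deserves suspicion when it comes from Abcam ab195352, which largely overlooks the cytoplasmic pool in immunofluorescence even though it passes knockdown tests and detects both pools on westerns. His antibody detects cytoplasmic METTL3, and this lot already agrees with independent readouts in his cells. The images can be taken at face value, and the proposed analysis should go ahead.

He should first outline nuclei using the DNA counterstain and define a cytoplasmic region around each one, keeping within the cell boundary. A narrow gap between the masks will keep bright nuclear signal from spilling into the cytoplasmic measurement. Mitotic cells, overlapping cells and cells with saturated pixels should be excluded by the same rules in both conditions.

Next, he should estimate background for each compartment from his control wells. The secondary-only wells show autofluorescence and secondary binding, while the knockdown wells show how much staining depends on METTL3. One subtraction rule should apply throughout.

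He can then calculate, for every cell, (nuclear mean − nuclear background) / (cytoplasmic mean − cytoplasmic background). The two corrected means belong beside the ratio in his figure, so that readers can see which compartment accounts for any difference.

Finally, he should summarize the cells within each independent experiment and compare fed with starved cultures using those summaries. Cells sharing a coverslip are not independent biological replicates.

If the ratio falls as the cytoplasm brightens and nuclei dim, he can report a shift toward the cytoplasm. If both compartments stay steady, he can report that he detected no redistribution under these conditions. He has no reason to change antibodies or repeat the staining.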